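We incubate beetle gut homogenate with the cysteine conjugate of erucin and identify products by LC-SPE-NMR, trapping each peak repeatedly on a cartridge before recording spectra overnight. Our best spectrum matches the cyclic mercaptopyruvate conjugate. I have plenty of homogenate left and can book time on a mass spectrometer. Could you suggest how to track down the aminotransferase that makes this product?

Your spectrum describes what survived trapping, so it cannot establish transamination. A 4-amino analogue, which keeps the cysteine nitrogen, can turn into the mercaptopyruvate conjugate spontaneously during purification. This is known for sulforaphane in one beetle, so check it for erucin.

Run LC-MS on a fresh incubation without cartridge cleanup, looking for an earlier peak 0.984 Da lighter than your product. See whether trapping shrinks it while your product grows. Then use conjugate made with [¹³C₃,¹⁵N]cysteine. If the earlier peak gains four daltons, prioritize enzymes that oxidize amino groups. Pursue aminotransferases if it is absent even from short incubations and turnover requires a keto acid.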